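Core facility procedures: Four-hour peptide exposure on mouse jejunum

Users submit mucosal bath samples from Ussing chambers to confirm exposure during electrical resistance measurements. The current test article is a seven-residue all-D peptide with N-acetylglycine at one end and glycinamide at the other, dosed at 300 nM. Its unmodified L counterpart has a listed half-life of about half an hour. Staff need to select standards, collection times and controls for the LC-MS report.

Extra planning for rapid loss is needed when a D peptide carries unblocked terminal glycine. That residue has no D form and can still be removed at the brush border, so the half-life may be only about double the L form's, with a different leading fragment. This article is acetylated and amidated. It lacks the free terminal amine and carboxyl groups that such trimming mainly relies on, so the routine procedure for stable peptides applies.

1. Match the intact mass to the certificate of analysis. This ordinary identity check confirms that the correct material was submitted.

2. Assume for planning that concentrations will stay near 300 nM. Do not scale from the L counterpart's half-life, because the capped article may be far more durable.

3. Make standards from 30 to 450 nM in tissue-conditioned buffer. This covers the expected readings and accounts for ion suppression by material shed from the mucosa.

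4. Request aliquots just after mixing and at one, two and four hours. Dense early sampling adds little when change is slow.

5. Quench all samples and standards identically, with internal standard. Verify the lowest standard's signal afterward, because quenching dilutes the analyte.

6. Run dosed buffer in an empty chamber alongside an undosed tissue blank. The first reveals surface binding, and the second reveals interfering peaks.

7. Calculate recovery as 100 × final concentration/initial concentration. Review it for the first chamber before processing a full series, since stability findings differ among laboratories and should be confirmed locally.

8. Report exposure as maintained if recovery meets the assay's preset tolerance. If it does not, examine the controls, tissue uptake and a full scan for products, because a lower parent signal alone does not establish cleavage.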